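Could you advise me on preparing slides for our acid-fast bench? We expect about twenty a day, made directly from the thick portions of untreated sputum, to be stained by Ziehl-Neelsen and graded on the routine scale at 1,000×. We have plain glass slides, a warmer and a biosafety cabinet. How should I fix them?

Whenever a dried deposit is rinsed before reading, I ask what holds it down, because weakly attached material washes away and gets reported as absent. That happens with mycobacteria from liquid culture, where broth albumin sticks poorly after heating unless UV-C follows.

You, however, are spreading untreated sputum. Its own mucus and protein form an adherent film, and heat-fixed sputum is the very preparation for which routine grading was established.

Use ordinary heat fixation. Spread each specimen evenly over about 1 by 2 cm, let it air-dry completely, and put it on the warmer at 65–75°C for two hours. Then stain and grade with your normal controls and handling rules.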